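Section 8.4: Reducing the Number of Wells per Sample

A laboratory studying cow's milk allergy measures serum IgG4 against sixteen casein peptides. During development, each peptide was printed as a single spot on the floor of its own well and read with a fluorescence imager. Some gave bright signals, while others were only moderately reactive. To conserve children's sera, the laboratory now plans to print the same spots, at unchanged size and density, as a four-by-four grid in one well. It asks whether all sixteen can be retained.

All sixteen can stay. Trouble arises when peptides are blended into one coating. Signal then typically drops below that of the serum's best peptide, even with surplus antigen, probably because two-armed antibody binding becomes rarer. Moderate peptides suffer most. Findings for small blends vary among laboratories, so each needs its own cutoff and a same-serum comparison with separate wells.

In this grid, every spot remains pure, and identical molecules lie as close together as before. The laboratory should print the full panel, score each spot, and validate the array routinely.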